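A PCR product of the right length, from primers sold on their specificity, is easily taken as proof of identity. Yet in polar seawater, primers for Pseudo-nitzschia diatoms give just such a product from a different genus, and only sequencing reveals its source. Any identifier can acquire unintended matches in a new community, and their signal is then booked to the target.

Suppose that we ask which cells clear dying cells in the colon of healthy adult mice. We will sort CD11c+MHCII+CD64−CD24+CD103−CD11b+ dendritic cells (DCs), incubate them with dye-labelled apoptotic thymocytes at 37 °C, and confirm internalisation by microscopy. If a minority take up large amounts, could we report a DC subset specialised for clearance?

Our gate stands where the primers did, and its unintended match is a colonic macrophage with no CD64, F4/80, CD88 or CX3CR1. These cells eat apoptotic material readily, whereas the DCs do so weakly, so the apparent specialists may well be macrophages.

Roughly 30% of the gate is CD14+, comprising these CD26− macrophages and true CD26+ DCs. CD64 exclusion keeps both, and CD14 exclusion loses both. Before making the claim:

1. Add CD14 and CD26 to the panel, keeping CD14 out of the dump channel.
2. Plot one against the other within the final gate, using staining controls to set boundaries.
3. Sort CD14−CD26+ DCs, CD14+CD26+ DCs and CD14+CD26− macrophages into separate tubes.
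4. Assay equal numbers of each, and credit DCs only with uptake in the CD26+ fractions.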